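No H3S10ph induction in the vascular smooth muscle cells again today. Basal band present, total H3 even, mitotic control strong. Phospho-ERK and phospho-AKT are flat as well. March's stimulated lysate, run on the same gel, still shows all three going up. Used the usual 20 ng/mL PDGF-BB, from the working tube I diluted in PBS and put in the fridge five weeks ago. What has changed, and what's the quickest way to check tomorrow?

Your PDGF-BB working stock has most likely lost activity. Dilute PDGF in plain PBS sticks to plastic, and five weeks in the fridge is too long. Flat ERK and AKT point to failed stimulation, while the March lysate clears the blotting.

Tomorrow, treat serum-starved cells for 10 minutes with vehicle, old PDGF, fresh PDGF (both 20 ng/mL) or 10% serum, then blot for phospho-ERK and phospho-AKT.

- If fresh PDGF works and old fails, discard the tube.
- If only serum works, suspect the master stock or reduced PDGF receptor, and try a new vial, then earlier cells.
- If nothing works, check your starvation conditions and thaw earlier cells.

Reconstitute new PDGF according to its datasheet, typically in 4 mM HCl with 0.1% BSA, and keep single-use aliquots at -80 °C.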